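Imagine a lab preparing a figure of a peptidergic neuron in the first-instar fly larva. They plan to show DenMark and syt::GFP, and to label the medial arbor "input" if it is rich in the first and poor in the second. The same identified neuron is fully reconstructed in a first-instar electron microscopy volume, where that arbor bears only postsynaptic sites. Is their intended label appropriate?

Let us ask what the label would rest on. You should hesitate when a branch has little peptide and weak syt::GFP is the sole argument against its having outputs. The midline arbors of larval CCAP neurons look just like that, and they make clear-vesicle synapses. With fluorescence as your only evidence, you would compare nsyb::GFP with syt::GFP and peptide staining, and then look for the synapses in the electron microscope.

Here, though, the electron microscopy is already in hand. It covers the whole arbor, so we are not generalising from a few labelled profiles. It concerns the same identified cell at the same stage, so we are not borrowing an answer from another neuron or an older animal. Clear-vesicle output synapses would be visible in those sections however poorly a reporter labelled them, and the arbor has only postsynaptic sites.

The fluorescence would therefore illustrate a polarity for which there is direct anatomical evidence. Another cross and another antibody would not change the assignment. The lab should label the arbor "input", cite the reconstruction in the legend, and finish the figure.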